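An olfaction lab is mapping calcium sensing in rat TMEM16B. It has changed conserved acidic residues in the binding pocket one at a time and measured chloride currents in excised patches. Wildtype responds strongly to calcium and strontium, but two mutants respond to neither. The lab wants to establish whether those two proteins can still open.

Suppose an ion has wildtype EC50 K, and a mutation multiplies this by s. At concentration c, with Hill coefficient h, fractional activation is

f = 1/[1 + (sK/c)^h].

Detection therefore depends on the product sK, while wildtype recordings reveal only K. An ion that starts 1,000-fold weaker wins whenever its s is more than 1,000-fold smaller. Calcium and strontium have similar coordination preferences, so both tend to suffer large shifts. A useful control probably needs different chemistry.

Cadmium fills this role in mouse TMEM16A. Its K is about 1 mM, compared with 1 µM for calcium, but its s stays small, even without an engineered cysteine.

That is only a lead for TMEM16B, since cadmium blocks some channels. Screen chemically varied ions on wildtype and both mutants, including 10 µM to 10 mM cadmium without chelators. Adopt the activator that shifts least, and apply it after each calcium series. Current that disappears on washing and is missing from untransfected membranes shows that the protein can open. A negative result leaves the matter undecided.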